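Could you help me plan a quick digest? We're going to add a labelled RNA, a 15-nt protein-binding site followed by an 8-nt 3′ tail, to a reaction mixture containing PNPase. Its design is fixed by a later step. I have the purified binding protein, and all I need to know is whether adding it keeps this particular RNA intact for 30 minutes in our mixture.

Test the RNA as it is. PNPase can degrade a short, tailed site even when a protein binds it. Labs differ in seeing this, so anyone inferring binding should compare trimmed and tailed versions. You are asking only whether this exact molecule survives, which the ordinary digest answers directly.

Preincubate RNA and protein, digest under your working conditions, and run a 20% denaturing gel with the usual BSA and nonbinding RNA controls. Measure the full-length band against a lane with protein but no PNPase, and report that fraction as your answer.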